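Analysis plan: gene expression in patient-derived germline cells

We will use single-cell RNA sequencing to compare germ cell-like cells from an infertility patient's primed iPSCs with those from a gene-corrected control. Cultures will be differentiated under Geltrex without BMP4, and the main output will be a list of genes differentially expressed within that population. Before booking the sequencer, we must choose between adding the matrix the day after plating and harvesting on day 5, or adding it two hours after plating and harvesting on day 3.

The transcriptomes we need come from a small population that amnion-like cells induce among neighbouring stem cells. The two-hour schedule supplies it at a few percent by day 3. Next-day cultures are mostly epiblast-like or amniotic on day 5 and lack it, which would leave us nothing to compare. We therefore favour the second option in its entirety. Overlay timing is a likely but unconfirmed explanation, since harvest day and overlap with ROCK inhibition change with it.

A staining pilot will precede sequencing. For each line, one suspension will be plated at 30,000 cells/cm² on 1% Geltrex in mTeSR with 10 µM Y-27632. The early arm will receive 4% (v/v) Geltrex at 2 hours, with Y-27632 maintained. Both arms will receive 4% Geltrex without inhibitor at 24 hours and daily thereafter.

On days 3 and 5, we will calculate the fraction of all cells co-expressing TFAP2C, NANOG and SOX17. If the corrected line yields these cells on the early schedule, we will sequence both genotypes that way on day 3, using the pilot fractions to decide how many cells to capture.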